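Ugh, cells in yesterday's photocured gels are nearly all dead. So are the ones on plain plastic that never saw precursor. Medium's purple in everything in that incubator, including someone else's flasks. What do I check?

Check the incubator's CO2 supply first. Purple medium in everyone's flasks means it has gone alkaline, almost certainly from loss of CO2, and that would explain the deaths on plastic too. Move anything still alive to a working incubator with fresh, warm medium, and tell the other users now.

Then work through these in order:

1. Look for an empty cylinder, a closed valve or a changeover unit that failed to switch. Check both regulator gauges against the inlet pressure in the manual, often around 1 bar. If other incubators on that supply are affected, the fault is upstream.
2. Follow the tubing for a kink, disconnection or blocked inlet filter. Brush soapy water over the joints, especially if the cylinder emptied early.
3. Check that the door was shut, the gasket seals and the setpoint is still right, usually 5%. The log may show a power cut or an alarm that someone silenced.
4. If the display reads 5%, verify it with an independent CO2 analyser, because a drifting sensor can read normally while admitting too little gas. A mismatch calls for recalibration or a service.
5. Check the water pan and put a separate thermometer inside, since overheating or evaporation would add to the damage.

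Without an analyser, put a dish of the purple medium in a known good incubator and a dish of fresh medium in the suspect one. If the first returns to red and the second turns purple within a few hours, you have confirmed it.

Yesterday's run tells you nothing about your photocuring, so leave the recipe alone. Repeat it once the incubator has held its CO2 and temperature overnight, using cells from another incubator or a fresh thaw, as survivors will be stressed. Include the plastic control again, and use a new bottle of medium if your current one also looks purple.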